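Blood extracts shaken with dichloromethane, I read today, give about half the expected rate in an enzyme assay for oxidised glutathione. The solvent removes a troublesome reagent, but some probably stays dissolved and slows the enzyme. Octanol, barely soluble in water, spares the signal. So a cleanup must also be judged by what remains afterwards.

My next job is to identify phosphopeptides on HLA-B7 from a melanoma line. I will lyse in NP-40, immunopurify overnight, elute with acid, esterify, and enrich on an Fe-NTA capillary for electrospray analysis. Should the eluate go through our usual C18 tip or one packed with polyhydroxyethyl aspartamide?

Either way, reagents from early steps may reach a measurement that needs clean input, and such leftovers make real material look scarce. NP-40 is my dichloromethane, and ionisation is my enzyme. The difference is that C18 doesn't introduce the offender. It retains detergents and polymers and releases them with the peptides, probably suppressing their signal. Separately, it can lose hydrophilic peptides. I could end up calling displayed peptides absent.

I'll take the second tip, which works by hydrophilic interaction (HILIC), although the evidence for its advantage is limited. I'll dissolve the dried peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, load, wash, and elute twice with 50% acetonitrile/0.2% acetic acid. The lysis buffer gets Benzonase and 2 mM MgCl₂ against capillary-clogging DNA, and esterification gets just two 15-minute rounds.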